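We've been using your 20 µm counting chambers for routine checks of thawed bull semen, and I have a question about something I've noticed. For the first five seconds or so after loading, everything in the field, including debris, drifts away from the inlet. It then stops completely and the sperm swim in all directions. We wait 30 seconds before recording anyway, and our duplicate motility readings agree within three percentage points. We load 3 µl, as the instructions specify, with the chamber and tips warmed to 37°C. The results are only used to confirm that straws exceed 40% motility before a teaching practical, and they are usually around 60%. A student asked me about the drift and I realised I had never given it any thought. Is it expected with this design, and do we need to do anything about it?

Yes, that drift is expected, and you don't need to change anything. The chamber fills by capillary action, and the liquid keeps moving for a few seconds while filling finishes and the drop at the inlet settles. Debris moving along with the sperm shows that the whole fluid is flowing, and once it stops you're seeing the sperm's own movement.

Your 30-second wait comfortably covers this. Duplicates within three percentage points are good agreement, and readings around 60% are well clear of your 40% threshold. Drift would only matter if it continued into the recording, when dead cells carried along could be scored as motile. If you ever see that, check for excess liquid at the inlet or a trapped bubble, and load a fresh chamber.

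For the student, it makes a nice demonstration: have them watch a speck of debris from the moment of loading, and start assessing motility only once it has stopped travelling.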